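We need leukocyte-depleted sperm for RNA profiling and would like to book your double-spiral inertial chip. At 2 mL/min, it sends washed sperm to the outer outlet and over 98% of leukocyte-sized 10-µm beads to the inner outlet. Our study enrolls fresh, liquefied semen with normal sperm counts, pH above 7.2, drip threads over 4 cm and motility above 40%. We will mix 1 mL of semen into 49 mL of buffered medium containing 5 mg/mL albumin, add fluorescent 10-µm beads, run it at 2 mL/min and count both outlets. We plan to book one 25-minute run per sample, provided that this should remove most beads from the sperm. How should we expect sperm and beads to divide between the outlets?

Fifty milliliters at 2 mL/min takes 25 minutes, so the booking allows exactly one pass. Fiftyfold dilution leaves normal sperm counts at around a million per milliliter, far too sparse for crowding to spoil focusing. Swimming at tens of micrometers per second moves sperm little during their brief transit. Albumin at 5 mg/mL is a compact protein and barely changes the viscosity.

The suspending fluid matters more, because the chip's performance was established with washed sperm. Normally liquefied semen falls in drops, and a thread longer than 2 cm is abnormal. Threads over 4 cm mean that every enrolled sample is hyperviscous and contains long, stretchable macromolecules. Dilution brings the viscosity close to that of water, but elasticity can persist, since individual chains still take time to relax after stretching.

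In a channel a few hundred micrometers across, this flow gives shear rates on the order of ten thousand per second. A relaxation time of only a tenth of a millisecond to a millisecond would then be enough for elastic forces to matter. Beads normally settle near the inner wall where inertial lift balances drag from the circulating Dean flow. Elastic lift grows with particle volume and pushes them away from that wall, allowing the circulation to carry them outward. The smaller sperm already travel to the outer side, so the two streams risk merging.

Most sperm should still reach the outer outlet, but a substantial share of the beads, possibly most, is likely to leave with them. Poorer separation is more likely than not, although the exact split cannot be predicted and will vary between samples. A single run on diluted semen should therefore not be relied on. The sperm should be pelleted and resuspended in clean medium before beads are added, and bead removal should be confirmed on a few such samples before the remaining runs are booked.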